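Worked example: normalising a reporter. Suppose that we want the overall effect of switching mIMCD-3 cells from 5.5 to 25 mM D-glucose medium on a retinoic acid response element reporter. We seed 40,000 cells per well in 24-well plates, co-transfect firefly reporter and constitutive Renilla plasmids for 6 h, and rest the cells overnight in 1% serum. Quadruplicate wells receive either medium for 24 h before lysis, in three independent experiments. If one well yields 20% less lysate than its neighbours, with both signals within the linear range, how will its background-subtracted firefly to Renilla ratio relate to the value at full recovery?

The ratio will be the same as at full recovery, apart from measurement noise.

Both luciferases are in the same lysate, so losing 20% of it removes 20% of each. Because the readings are linear and background has been subtracted, the common factor cancels: 0.8F/0.8R = F/R. For illustration, net readings of 50,000 firefly and 10,000 Renilla units become 40,000 and 8,000, and the ratio is 5 in both cases.

Could the higher osmolarity of the 25 mM medium matter? The extra glucose adds about 20 mOsm/l, or roughly 6 to 7%. Any response to that is part of the overall effect of switching media, which is what we set out to measure. It would also be present in the well's lysate however much we recovered, so it cannot disturb the cancellation.

We therefore keep the well and average its ratio with the other three. We then express the 25 mM mean relative to the 5.5 mM mean within each experiment, treating the three experiments as the independent replicates.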